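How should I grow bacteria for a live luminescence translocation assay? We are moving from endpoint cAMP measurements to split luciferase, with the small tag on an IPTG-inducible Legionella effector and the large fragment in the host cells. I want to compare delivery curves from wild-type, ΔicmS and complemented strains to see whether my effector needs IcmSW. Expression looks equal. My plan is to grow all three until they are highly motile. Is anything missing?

Harvest sooner. By peak motility your cultures are entering stationary phase, when ClpAP breaks down the coupling protein DotL in cells without IcmS. That lowers delivery even of effectors that don't use the adaptor, and changing the reporter won't help. Neither will synchronizing the cultures, since only the deletion strain suffers. Complementation could falsely reassure you, because restoring IcmS also protects DotL.

Take hourly samples through a growth curve and probe equal cell amounts for DotL. On assay day, start IPTG in early exponential phase and induce for about 2.5 hours, treating that duration as a starting point. Collect all three strains in late exponential phase, while they are still multiplying and DotL is undiminished. The secretion machine is already active, and your promoter takes care of making the effector.

Wash, infect with equal numbers, and run tagged RalF and SdeA alongside. RalF's curves should roughly overlap across strains, while SdeA's should drop sharply in the deletion. If you have no DotL antibody, try successively earlier harvests until the RalF curves agree.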